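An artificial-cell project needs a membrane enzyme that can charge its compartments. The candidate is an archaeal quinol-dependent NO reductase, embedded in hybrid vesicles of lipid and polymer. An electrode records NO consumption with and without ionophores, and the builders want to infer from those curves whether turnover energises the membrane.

Let the coupled rate be v. Removing the gradient multiplies it by R, while direct ionophore action multiplies it by f. The measured ratio is therefore approximately vRf/v = Rf. Valinomycin can inhibit such reductases, and an f of 0.7 would conceal an R of 1.4.

In detergent no gradient exists, so the ionophore-to-solvent rate ratio isolates f. Evidence across enzymes is sparse, so measure it for every ionophore. Then uncouple with only a protonophore whose f is near 1.

High NO can preferentially inhibit uncoupled turnover, shrinking the ratio again. Hence read both slopes at one low concentration, around 5–10 µM.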